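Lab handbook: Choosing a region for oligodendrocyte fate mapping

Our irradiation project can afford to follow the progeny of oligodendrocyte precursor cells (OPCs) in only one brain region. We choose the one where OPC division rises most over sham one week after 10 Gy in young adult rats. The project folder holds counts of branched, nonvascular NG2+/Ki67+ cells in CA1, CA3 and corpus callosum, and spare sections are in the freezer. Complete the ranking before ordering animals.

The existing counts could select the wrong region. Dividing microglia can carry NG2 and stay branched in unlesioned tissue, and you should expect roughly eight times as many after this exposure.

1. Stain spare irradiated and age-matched sham sections for Ki67, NG2 and Iba1 together. CD68 would miss many microglia.
2. Take confocal stacks at about 0.5 µm steps and require labeling around each Ki67+ nucleus, because neighboring processes can mislead.
3. Assign every Iba1+ cell to microglia or macrophages. Only nonvascular NG2+/Iba1− cells qualify as presumptive OPCs.
4. Confirm on extra sections that nearly all NG2+/Iba1− cells express PDGFRα, since exclusion alone does not establish identity.
5. Measure c, the Iba1+ fraction of NG2+/Ki67+ cells, by group and region. No dependable default exists, and gray matter probably suffers more because dividing OPCs are sparser there.
6. Rank regions by pooled fold change × (1 − c_irradiated)/(1 − c_sham), recording both dividing populations per cubic millimeter.

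This ranks division only. Whether oligodendrocytes result remains for the fate mapping to establish.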